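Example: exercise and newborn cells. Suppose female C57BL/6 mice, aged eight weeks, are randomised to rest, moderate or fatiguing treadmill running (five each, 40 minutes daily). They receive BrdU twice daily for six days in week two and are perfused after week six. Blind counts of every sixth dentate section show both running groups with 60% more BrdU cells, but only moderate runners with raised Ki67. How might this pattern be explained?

Let's put the two markers on a timeline. Each BrdU injection labels cells for roughly an hour or two, and S phase lasts roughly eight hours, so twelve injections sample much of week two's division. We count about four weeks later, after perhaps half or more of those cells have died. Ki67 instead shows cells cycling within about a day of perfusion.

Could estrous stage create the pattern? The cycle lasts four to five days, so six days of labelling averages over it. Ki67 is more exposed, but we would need the moderate runners to cluster by chance in one stage, and that stage to shift proliferation by tens of percent. Estrous effects on dentate proliferation appear small in C57BL/6 mice, so this is unlikely.

Could BrdU have hit a ceiling? Repeated injections may label most dividing cells, but a larger dividing pool still yields more labelled descendants, so nothing forces the groups to match.

We can therefore take the pattern as real. Both regimens increased the surviving week-two cohort, through more division, better survival or both, while only moderate running left proliferation detectably raised at week six. Fatiguing running probably gave an early boost that faded under accumulated load, or acted mainly on survival. Perfusing a cohort just after labelling would separate those explanations.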